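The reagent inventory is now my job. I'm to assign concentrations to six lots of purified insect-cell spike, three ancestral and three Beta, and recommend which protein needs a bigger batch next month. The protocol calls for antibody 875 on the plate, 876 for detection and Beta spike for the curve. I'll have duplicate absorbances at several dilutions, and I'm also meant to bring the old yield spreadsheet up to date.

The Beta curve is the part I have to change. With 875 and 876, it makes ancestral spike look about four times scarcer than it is, so I could end up requesting protein we already have. Each antibody binds both variants well alone, but that doesn't make the sandwich respond equally. Capture by 875 changes a distant domain, which might hamper detection more in one variant. I don't need to settle the cause to fix the numbers.

First I need a standard for each variant, and this deserves most of my effort. Both must be intact, purified insect-cell protein, prepared like the six lots. I'll pass over anything that has been overheated, since heat damage lowers the reading. I'll measure both by A280 with the appropriate extinction coefficients. A tube label won't do if its value came from this ELISA.

Next I'll run duplicate dilution series of both standards on one plate with the samples. Ancestral lots get read from the ancestral curve and Beta lots from the Beta curve. I'll include another independently quantified preparation of each and confirm that it comes back at its known concentration. Neat duplicates and parallel lines can't replace that step, because a constant bias leaves them looking perfect.

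For the spreadsheet, I'll also read the known ancestral preparations against Beta and calculate, at each usable dilution:

r = apparent concentration / known concentration.

I expect something near a quarter, but I'll use my measured value. If it is constant across dilutions and preparations, I'll divide the old ancestral-only entries by r. If it varies, I'll mark those entries for remeasurement. Any entry for a blend is excluded from this correction, since blends need variant-specific detection.

Finally, I'll total each variant's stock from the matched curves and request a bigger batch only where that total falls short of next month's demand.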